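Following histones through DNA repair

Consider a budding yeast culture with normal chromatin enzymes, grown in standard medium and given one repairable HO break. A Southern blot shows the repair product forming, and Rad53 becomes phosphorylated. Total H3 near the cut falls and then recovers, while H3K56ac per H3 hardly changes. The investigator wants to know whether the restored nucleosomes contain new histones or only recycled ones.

The telling detail is that these cells repaired their DNA with no sirtuin inhibitor present. Sirtuins, presumably Hst3 and Hst4, appear to deacetylate incoming H3 so promptly that new histones look like old ones. Phosphorylated Rad53 is no assurance that the mark survives. The H3 recovery therefore demonstrates reassembly, but the unchanged ratio leaves the source of the histones open.

The experiment should be repeated in paired cultures, one containing 25 mM nicotinamide from before reassembly onward. Cutting, repair and Rad53 are monitored in both. Samples must be closely spaced around product formation, since the mark fades even under inhibition.

H3K56ac and H3 are precipitated from the same chromatin and quantified about 0.6 kb from the break and at an intact locus. The quotient (H3K56ac IP/input)/(H3 IP/input) is compared with its precut value. The loci are graphed separately because nicotinamide can alter acetylation throughout the genome.

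A short-lived, local increase confined to the treated culture supports new histone deposition. This expectation derives from single-strand annealing in one strain background, so its size and timing must be determined afresh.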